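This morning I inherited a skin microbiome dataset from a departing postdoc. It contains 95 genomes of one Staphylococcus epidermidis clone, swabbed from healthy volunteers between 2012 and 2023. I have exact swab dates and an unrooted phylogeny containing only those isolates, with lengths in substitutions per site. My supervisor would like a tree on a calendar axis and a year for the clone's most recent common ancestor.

I could have a TreeTime figure before lunch, but it would rest on a root chosen by regressing root-to-tip distance on swab date. Using rtt ahead of node.dating has the same weakness. Close relatives count as separate evidence even though most of their path is shared, so the root can land in the wrong place and distort branch times. As a rough guide, a quarter or a third of analyses done that way will flunk model checks with nothing wrong in the clock. Given the right root, those programs do fine.

The priority, then, is software that moves the root while it dates, which should bring that risk down to about 5% or less. These are loose expectations from idealised conditions, and they concern fit rather than date accuracy, so I'll test this dataset directly.

I'll still draw the regression to see whether divergence grows with time, but R² gets no say in the rooting. Then I'll multiply branch lengths by alignment length and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. My alternatives are treedater and LSD, with root search left on.

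Two checks come next. DiagnoDating's posterior predictive check will generate new substitutions on the dated tree. My observed branch lengths should match those in mean, variance, maximum and internal share, judged after false discovery rate correction.

For residuals I need BactDating's posterior sample, as a point estimate would leave them underdispersed. Each branch has l substitutions and a Poisson cumulative distribution F with mean rate × duration. I'll pick u uniformly between F(l−1) and F(l), transform it with qnorm, test against N(0,1) using Anderson-Darling, and quote the median p-value over trees.

Were a quick TreeTime run to fail, its root would be my first suspect. Trouble that survives joint fitting sends me to the oddest branches, then to recombination, variable rates, structure among hosts and weak temporal signal. Passing won't certify the year.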